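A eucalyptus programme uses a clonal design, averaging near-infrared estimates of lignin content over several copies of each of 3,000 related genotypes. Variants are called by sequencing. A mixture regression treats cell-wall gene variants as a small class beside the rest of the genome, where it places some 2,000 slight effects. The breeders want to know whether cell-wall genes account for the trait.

Suppose clone means follow y = bx + e, with x a cell-wall variant. For standardised genotypes, an outside variant correlated with x by r has marginal slope rb despite causing nothing. When b is small, noise hides which is responsible, so numerous proxies can capture effects.

Whether hundreds or thousands leak must therefore be measured. Simulate clone means from these genotypes at matching heritability, placing causes entirely inside the class, then increasingly outside. Refit replicates and report every scenario matching the observed counts. An all-inside match leaves outside contributions unproven, though possible.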